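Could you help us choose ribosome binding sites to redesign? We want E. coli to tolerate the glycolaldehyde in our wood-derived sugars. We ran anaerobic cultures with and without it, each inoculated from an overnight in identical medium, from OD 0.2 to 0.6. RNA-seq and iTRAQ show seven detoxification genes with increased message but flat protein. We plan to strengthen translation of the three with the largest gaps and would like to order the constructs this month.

Hold the order until you know whether translation is limiting. Your untreated overnight may have accumulated acetaldehyde and induced these genes, while the treated one cleared its aldehyde and relaxed. Your largest gaps could simply mark the proteins that the control inherited most of. Using identical preculture media does not prevent this.

1. Divide starting density by harvest density to get the inherited fraction, f. Yours is one third, after 1.6 doublings. Old mRNA disappears within minutes, but most old protein remains.

2. Measure all seven proteins in each overnight separately, regrowing the cultures if necessary. This matters most. Express the treated level, T, and control level, C, relative to steadily growing controls. Stationary-phase data from each medium are a weaker substitute. RpoS and TnaA can support carryover, but your genes need not be general stress genes.

3. Predict each stable protein's ratio as [fT + (1 − f)r] / [fC + (1 − f)], taking the mRNA ratio r as constant. Hypothetical values of r = 4, T = 3 and C = 9 give 1.0 with no translation defect.

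4. Inspect abundances. Hidden induction predicts plenty of protein in both conditions despite little control mRNA. Standardize RNA and protein log ratios separately, since iTRAQ compresses ratios.

5. Repeat with precultures kept exponential, maintaining the aldehyde exposure. Allow more than log2[(C − 1)/0.1] doublings to bring the control's excess below 10%. For C = 9, seven will do. Carryover predicts that protein ratios will move toward RNA ratios.

6. Shortlist genes whose gaps survive dilution or exceed what the inocula explain. Check their protein stability too, because rapid degradation also produces a gap.

Support for carryover is circumstantial, and the genes affected depend on conditions, so let these measurements decide. Meanwhile, report transcript induction without a detectable protein difference after 1.6 doublings, with carryover as a plausible cause.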